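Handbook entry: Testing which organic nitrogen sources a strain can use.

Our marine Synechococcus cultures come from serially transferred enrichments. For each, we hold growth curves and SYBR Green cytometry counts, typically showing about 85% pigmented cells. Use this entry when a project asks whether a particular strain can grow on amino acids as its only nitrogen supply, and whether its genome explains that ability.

Accompanying bacteria can release ammonium from amino acids and create false positives, so first obtain a bacteria-free clone.

1. Pour 0.3% low-melting seawater agarose containing Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate, adding 100,000 live Henriciella/mL at 35°C. Solitary cyanobacteria often fail without helpers, which limits liquid dilution.
2. Overlay a 0.2 µm polyethersulfone filter just before use. It passes chemicals but blocks cells, whereas ordinary pour plates probably let bacteria swim into colonies.
3. Spot 10 µL portions at 125, 250 and 500 cyanobacteria/mL, so that founders land apart.
4. Dry the spots fully in the hood for 30–60 minutes. This is essential because contaminants travel through surface moisture.
5. Incubate sealed in the light for four to six weeks, then count. Full recovery leaves a fraction exp(−λ) of spots empty, where λ is mean cells per spot. Far more than 29% empty at λ = 1.25 makes clonality doubtful.
6. Pick many colonies from the lowest density, since some will remain contaminated.
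7. Begin nitrogen tests only when scaled-up clones leave marine broth clear for three days and show no unpigmented SYBR-stained cells, because broth alone misses some bacteria.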